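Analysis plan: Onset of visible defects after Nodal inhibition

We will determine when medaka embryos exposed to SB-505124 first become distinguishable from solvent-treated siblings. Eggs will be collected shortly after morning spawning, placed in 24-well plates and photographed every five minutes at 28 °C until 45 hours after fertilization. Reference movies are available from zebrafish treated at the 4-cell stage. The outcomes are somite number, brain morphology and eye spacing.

These eggs are medaka and will still be cleaving at collection. Matching the zebrafish schedule risks leaving nothing to score, because medaka exposed before the blastula stage reportedly disintegrate. We will therefore begin continuous treatment with 7.5 µM only in morphologically confirmed blastulae (stages 10–11, roughly 6–8 hours after fertilization). Onset will be scored in intact embryos, in which we expect somite loss, severe neural defects and frequently cyclopia. Disintegration will be tallied separately, since its frequency is poorly documented. Any excess over controls will prompt a review of staging before any dose change.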